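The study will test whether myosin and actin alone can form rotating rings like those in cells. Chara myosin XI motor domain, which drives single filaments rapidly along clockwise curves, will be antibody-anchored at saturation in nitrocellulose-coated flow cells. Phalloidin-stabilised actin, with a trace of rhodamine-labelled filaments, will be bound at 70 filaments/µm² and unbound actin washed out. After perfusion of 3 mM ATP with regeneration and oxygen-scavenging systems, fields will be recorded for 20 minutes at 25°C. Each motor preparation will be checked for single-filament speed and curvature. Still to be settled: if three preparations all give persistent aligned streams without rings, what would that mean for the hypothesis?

A negative result would count against sufficiency only if the conditions gave the motor's turning bias a fair chance to organise the filaments. Inactive or non-chiral motor is an unlikely explanation, since every preparation is checked for speed and curvature, and persistent streaming would itself show that the anchored motors and ATP supply were working. The absence of a crowding agent is also of little concern, because aligned streams would demonstrate that filaments already interact strongly enough to order.

Recording time deserves more thought. At speeds of the order of ten micrometres per second, however, a filament travels over a centimetre in 20 minutes, enough for hundreds of circuits of a cell-sized ring. Slow coarsening remains possible, but streams showing no progressive bending would give little reason to blame time first.

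Actin density is harder to dismiss. With filaments about 8 nm wide and even 2 µm long, 70 per square micrometre amounts to roughly a complete monolayer, a crowding that trace labelling will visually conceal. Washing removes only unbound actin, and a saturated motor lawn should retain much of the rest. A gliding filament curves because its leading end is free to deflect, whereas in such a carpet that end is continually realigned by its neighbours. Rings may therefore occupy an intermediate range, with enough encounters to gather filaments but enough room to turn. Curvature measured on isolated filaments cannot show that turning survives crowding, and three preparations at one density would simply repeat the same condition.

Streams without rings would thus mean that rings do not form at this loading within the observed period, leaving the sufficiency hypothesis open. Suppression by crowding is a substantial risk, though not an established outcome. The study will proceed with one addition, an actin series running from 70 down to about one filament per square micrometre at unchanged motor coverage. Only failure across that range will be treated as evidence against ring formation in this anchored system.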